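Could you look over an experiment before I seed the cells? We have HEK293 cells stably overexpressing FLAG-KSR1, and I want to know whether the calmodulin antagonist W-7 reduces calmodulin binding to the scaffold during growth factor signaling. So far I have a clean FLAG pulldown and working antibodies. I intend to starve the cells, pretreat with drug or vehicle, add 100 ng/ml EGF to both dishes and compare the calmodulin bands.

The most useful change is to find out what EGF does by itself. In fibroblasts overexpressing KSR1, it releases calmodulin within about a minute. The antagonist CGS9343B prevents this while leaving resting binding alone, so treated cells retain more complex than controls. Your vehicle lane could therefore be blank, and your two dishes could not separate blocked release from stronger resting binding.

1. Lyse and wash resting samples in either 1 mM calcium or 1 mM EGTA. Expect chelation to abolish binding, and continue with calcium if it does.
2. Without drug, collect cells after 0, 1, 5 and 10 minutes of EGF. Note whether binding rises or falls, and pick a time when the change is complete.
3. At that time, compare vehicle and W-7, each with and without EGF, in at least three independent experiments. Differences established in cells can persist through hours on beads, so do not assume that rebinding will erase them.
4. Calculate R as calmodulin signal divided by precipitated KSR1 signal, with resting vehicle set to 1. Compare R(stimulated) − R(resting) between treatments. Full release gives about −1, whereas a full block gives about 0 with resting R still near 1.
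5. Verify that pretreatment leaves viability, protein levels and resting MEK and ERK binding unchanged. Blot for activated EGF receptor, since an upstream block would also preserve the complex.
6. Fractionate cells to measure KSR1 recruitment and ERK activation at the membrane, alongside cytoplasmic ERK activation. Retained complex can accompany weaker membrane signaling.

The evidence for this pattern comes from one antagonist in one overexpressing line, so W-7 may behave differently. Do not expect it if EGF builds your complex or W-7 disrupts it at rest. Before generalizing, try a structurally unrelated antagonist and endogenous KSR1.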